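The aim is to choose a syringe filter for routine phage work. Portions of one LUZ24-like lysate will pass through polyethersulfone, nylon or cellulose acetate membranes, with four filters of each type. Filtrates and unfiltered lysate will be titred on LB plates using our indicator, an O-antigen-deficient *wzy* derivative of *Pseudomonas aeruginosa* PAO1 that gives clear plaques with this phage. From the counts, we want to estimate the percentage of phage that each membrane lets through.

The assay will stay on LB. Medium becomes an issue when resistant mutants are wanted from parental PAO1, which some LUZ24-like phages kill too weakly in LB but clear in acetate minimal medium. Results on that point differ between labs, and it should be checked in both media with uninfected controls before any selection. Here no mutants are sought, and the indicator already gives clear plaques, which is all that counting requires.

We will plate tenfold dilutions in duplicate soft-agar overlays, using one indicator culture for every sample and including a lawn without phage. After overnight incubation at 37°C, we will verify that plaques are distinct and count plates with roughly 30–300.

Each titre will be the mean count multiplied by the dilution factor and divided by the volume plated. Recovery will be 100 times the filtrate titre divided by the unfiltered titre. We will report the mean and confidence interval for each membrane, treating individual filters as replicates.

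We will buy the membrane with the highest recovery, letting price settle any tie.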